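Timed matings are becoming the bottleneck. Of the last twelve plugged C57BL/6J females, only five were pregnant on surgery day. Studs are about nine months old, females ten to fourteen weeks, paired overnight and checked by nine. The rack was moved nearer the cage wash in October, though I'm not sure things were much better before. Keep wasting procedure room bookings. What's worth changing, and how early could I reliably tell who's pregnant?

I'd replace the studs and start weighing the females, which will identify most pregnancies by E8.5 to E10.5. Five of twelve is disappointing, but plugged B6 females are often empty, and that's too few to show that anything has changed.

In order, I would do the following:

- Bring in males aged three to six months, housed singly and rested for a few days after each plug. Nine months isn't ancient, so check the records and keep any good performers. One or two males that plug without siring could explain most of your failures.
- Pair females in proestrus or estrus, when the vaginal opening is swollen, pink and moist. Soiled male bedding three days beforehand helps synchronize them.
- Move the cages away from the wash. Your evidence against it is weak, but noise and vibration can disturb early pregnancy, and moving is cheap.
- Leave plugged females with a familiar female and nesting material, away from unfamiliar males and their bedding, and minimize cage changes during the first week.

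Your females' age and plug check time are fine.

Weigh each female on plug morning, then at E7.5 and E10.5, at the same time of day. A gain of about 1.75 g or more by E7.5 makes pregnancy likely. By E10.5, a gain of 3 g is convincing, while under about 1.5 g usually means she's empty. Small litters can fall in between, so palpate those females at E12.5, when the embryos feel like a string of beads. High-frequency ultrasound, if available, can confirm pregnancy from about E7.5.

For now, aim for three plugged females per booking, which at your current rate gives about an 80% chance of at least one pregnancy, and confirm or release the room at E10.5. Empty females can be paired again about two weeks after the plug.

If another twenty plugs show no improvement, order confirmed pregnant females, or use CD-1 mice if the background doesn't matter.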